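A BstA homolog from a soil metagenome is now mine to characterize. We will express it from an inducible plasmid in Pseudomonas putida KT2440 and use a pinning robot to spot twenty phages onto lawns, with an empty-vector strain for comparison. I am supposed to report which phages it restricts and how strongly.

The robot's scores will come from clearings that develop overnight, which are not direct measurements of phage yield. In E. coli, chromosomally induced BstA often gives stronger protection by liquid multiplication than by spots. I cannot assume that carries over to a plasmid in Pseudomonas, but it justifies a pilot.

From the first plates I will take one unaffected phage, one slightly inhibited and one strongly inhibited. After checking that induction leaves growth normal, I will split three independent cultures per phage between full plaque counts and broth infections, treating the empty-vector strain identically. I will try 100–1000 PFU/mL, shaking at 30°C, and titer samples at 2 and 4 hours on defense-free cells. Stalled or saturated multiplication in the control means changing dose or time.

Then I can compare fold reductions in plaques with fold reductions in output over input. A clear liquid advantage for any of the three commits me to both assays for all twenty, reported separately. Without one, I will keep the robot screen and verify only important weak or negative results in broth.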